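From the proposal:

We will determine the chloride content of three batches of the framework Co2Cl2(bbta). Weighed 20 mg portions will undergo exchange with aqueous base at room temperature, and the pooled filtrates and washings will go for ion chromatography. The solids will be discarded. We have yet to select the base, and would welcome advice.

Review: The natural choice is KOH, which raises the question of overdoing a treatment until it creates contaminants. Excessive centrifugation of blood does something similar, nudging up a plasma lipid, possibly through leakage from red cells.

With this framework, KOH can form Co(OH)2, probably by stripping out cobalt. Findings are mixed, but anyone keeping the solid should check its purity and favour three 24-hour soaks in 1 M ammonia, at 1 mL per mg.

That damage matters only if the solid does, and yours is thrown away. Chloride enters the liquid whether the framework exchanges or decomposes to Co(OH)2. Use KOH, extract until no more chloride emerges, and analyse the pooled liquid as usual.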